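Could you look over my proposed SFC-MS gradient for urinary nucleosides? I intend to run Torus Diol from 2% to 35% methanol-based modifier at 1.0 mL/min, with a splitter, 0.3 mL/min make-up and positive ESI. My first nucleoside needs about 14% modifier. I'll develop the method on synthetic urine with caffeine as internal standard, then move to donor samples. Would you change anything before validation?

Yes, raise the start to about 10%. From 2% on Diol, you can expect caffeine areas with an RSD near 15%, even though retention looks fine and the make-up pump is running. Most likely the electrospray pulses when there is so little methanol in the CO2. Your nucleosides leave room for a higher start, which also shortens the gradient. Its record of cutting scatter without costing separation is only informal, but the change is cheap before validation.

To see it working, make six injections at each starting level with both MS and inline UV recording. Compare area RSDs for caffeine and a later nucleoside. If only caffeine's MS signal scatters, the trouble is likely at the MS end. If UV scatters too, or 10% doesn't help, look at your diluent, injection volume, points per peak and integration.

Donor urine often contains caffeine, so you will need an isotope-labelled standard there, with its precision checked in that matrix. For now, develop from 10%, and keep that start if caffeine steadies and the first nucleosides stay separated.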